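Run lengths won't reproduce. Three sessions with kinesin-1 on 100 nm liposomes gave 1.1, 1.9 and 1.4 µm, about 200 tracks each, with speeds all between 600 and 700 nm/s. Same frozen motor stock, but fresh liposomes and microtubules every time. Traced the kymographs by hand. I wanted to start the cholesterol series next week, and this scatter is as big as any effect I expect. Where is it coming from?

My best bet is that the number of motors per liposome changes between batches. Extra kinesins lengthen runs while barely changing speed, and lipid recovery, vesicle size and coupling efficiency all shift that number. With 200 tracks, sampling error is only about 7%, so more tracks won't help. Measure lipid concentration after extrusion, using a fluorescent lipid or phosphate assay, and set the motor ratio from that. Check size by DLS, fix the coupling time, and use single-use motor aliquots.

Hand tracing comes next. Missing short runs or joining across gaps shifts the mean considerably, especially when brightness varies. Use one minimum run length, around 0.3 µm, and one rule for pauses, then fit the distribution allowing for that cutoff. Third is microtubule length, since short filaments truncate runs. Use those over 10 µm and treat runs reaching an end as censored. Also make one large batch of motility buffer, because small salt differences change run length.

Start with the movies you have. Shuffle and blind about 50 tracks' worth of kymographs per session and retrace them under the same rules. If the gap closes, it was analysis. If the 1.9 µm session has an extra long tail or brighter particles, suspect multiple motors or clumped liposomes. Then spend a day running two independent liposome batches on two microtubule batches, with free labelled motor as a reference if you have it, and see which the variation follows.

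If it follows the liposomes, titrate motor down until run length plateaus near the single-motor value of about 1 µm. If you need motor teams, fix the ratio and measure loading by fluorescence instead.

You can still start next week. Run every cholesterol level alongside a cholesterol-free control in each session, in random order on the same microtubules, and compare within days across at least three independent liposome preps. Check loading at each level, because cholesterol can itself change motor binding and clustering.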